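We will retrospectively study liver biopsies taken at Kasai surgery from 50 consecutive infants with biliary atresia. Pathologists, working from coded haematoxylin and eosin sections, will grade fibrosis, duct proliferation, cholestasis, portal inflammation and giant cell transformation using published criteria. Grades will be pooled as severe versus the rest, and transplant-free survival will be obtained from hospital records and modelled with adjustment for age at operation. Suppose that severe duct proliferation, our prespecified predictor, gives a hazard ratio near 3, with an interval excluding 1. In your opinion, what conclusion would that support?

The straightforward reading is that severe duct proliferation at Kasai surgery marks a worse prognosis. Among infants operated on at the same age, those with severe proliferation would have about three times the hazard of death or transplantation. Consecutive enrolment limits selection bias, and prespecifying the predictor means it was not simply the best-looking of five histological features.

The natural concern is that grading by eye is subjective, so some biopsies near the boundary will land in the wrong category. For that to create a spurious association, the errors would have to track outcome, for example if pathologists graded more harshly when they knew that a child had later needed a transplant. Here the sections are coded, the criteria are published, and survival comes separately from hospital records, so there is little opportunity for that. Pooling the grades also makes disagreements among the lower categories irrelevant. The remaining errors would mix the severe and non-severe groups, which tends to pull the hazard ratio towards 1. Inconsistent scoring could therefore hide a real association, but it is not a credible explanation for a threefold one.

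The size of the effect should be reported with its confidence interval, which will be wide with 50 infants. The data would establish the direction more firmly than the exact figure of 3, and the claim is one about prognosis, so it does not require proliferation itself to cause the liver to fail.

The straightforward reading holds. The result would support the conclusion that, in this cohort, severe duct proliferation in the biopsy taken at Kasai surgery is associated with shorter transplant-free survival after adjustment for age at operation, making it a useful candidate prognostic marker.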